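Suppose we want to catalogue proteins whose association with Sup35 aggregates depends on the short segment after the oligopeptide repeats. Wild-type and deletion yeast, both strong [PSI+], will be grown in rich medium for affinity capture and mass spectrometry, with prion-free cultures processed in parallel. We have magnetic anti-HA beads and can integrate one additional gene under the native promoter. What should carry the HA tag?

The familiar worry is that proteins will stick to the beads regardless of aggregation, but the prion-free cultures will identify those.

Less obviously, whatever handle we choose will sit within the complexes while the cells are alive. A molecule introduced to mark a structure can also change its dealings with its partners, even when the cell seems well. Fluorescent probes for the lipid PI3P, for example, tie up that lipid and scatter the cell's central recycling compartment, although cargo still leaves at the normal rate.

Here the customary handle would be NM, the Sup35 fragment lacking the folded C-terminal domain. It erases the slight aggregate enlargement caused by this deletion, perhaps by drawing in extra chaperones. With a full-length handle the enlargement remains, and binding of Hsp104, Ssa1 and Sis1 is about a fifth lower in the mutant. A catalogue made with NM could therefore miss the very changes we are seeking.

The fragment can conceal a mutation even when it shares that mutation and is expressed from one copy of the native promoter. Begin by comparing untagged wild type and mutant on semi-denaturing agarose gels at matched protein levels. Next, give each strain its own version of full-length Sup35 with HA between the M and C domains. Run all four strains together, and proceed to capture only if the tagged pair reproduces the direction and rough size of the untagged difference.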